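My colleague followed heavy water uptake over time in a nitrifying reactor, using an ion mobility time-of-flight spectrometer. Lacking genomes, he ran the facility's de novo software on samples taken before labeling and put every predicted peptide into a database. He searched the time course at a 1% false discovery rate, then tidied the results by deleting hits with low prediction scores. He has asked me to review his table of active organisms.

The score filter comes too late. On any instrument, an incorrect sequence of the right mass can take a spectrum from the correct one and still clear the decoys. His tidying deletes the impostor without bringing back the peptide it beat. He should filter the database first and search again, which may well increase correct labeled identifications. With Casanovo he would start above 0.99, but that value is unproven for his setup. He should therefore search separately at several strict thresholds and keep the one with the most replicated labeled peptides matching likely reactor organisms.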